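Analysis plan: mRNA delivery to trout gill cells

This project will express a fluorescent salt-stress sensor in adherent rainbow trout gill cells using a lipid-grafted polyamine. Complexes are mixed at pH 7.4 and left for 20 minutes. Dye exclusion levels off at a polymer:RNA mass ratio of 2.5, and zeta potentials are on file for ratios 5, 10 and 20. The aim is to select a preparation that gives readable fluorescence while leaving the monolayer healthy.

Particle diameter will be analyzed before any prediction of tolerability. Binding RNA can take less polymer than keeping particles dispersed, so ratio 5 may aggregate even with full encapsulation and a zeta potential above +40 mV. It could then be both the brightest and the most toxic preparation, and ranking by signal or polymer economy would wrongly favor it.

1. Each ratio will be sized at 20 minutes and again in culture medium. Diameters near or above a micron will be flagged regardless of charge or polydispersity.
2. Viability and fluorescence will be measured at a fixed RNA dose.
3. Flagged ratios will be remixed at pH 5.4 with composition unchanged, with buffer-only and polymer-only controls. Aggregation will be considered implicated if diameter falls and viability recovers.
4. Selection will rest on sensor performance among dispersed, tolerated preparations. Raising the ratio will be tried before adopting acidic mixing, which can reduce delivery.

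The evidence for this behavior is narrow and comes from human cancer cells, so thresholds will be set in gill cells. Interpretation will allow for pH altering more than size.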